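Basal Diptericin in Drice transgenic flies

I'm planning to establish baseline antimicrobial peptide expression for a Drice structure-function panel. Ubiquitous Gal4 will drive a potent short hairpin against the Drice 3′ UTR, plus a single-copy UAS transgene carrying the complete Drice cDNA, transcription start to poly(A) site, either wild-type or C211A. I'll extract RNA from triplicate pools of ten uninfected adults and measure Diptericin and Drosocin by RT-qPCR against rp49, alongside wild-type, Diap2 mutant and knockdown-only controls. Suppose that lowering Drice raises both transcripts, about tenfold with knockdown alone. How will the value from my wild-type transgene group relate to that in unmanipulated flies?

The final value depends on how much Drice protein the transgene restores. Gal4 drives the hairpin and transgene in the same cells, where the processed hairpin directs cleavage of messages bearing the Drice 3′ UTR. A cDNA running from transcription start to poly(A) site includes that UTR, so the transgenic message is destroyed along with the endogenous one. A vector UTR added downstream does not remove the target.

Strong UAS transcription could let some message escape, but restoring normal protein would require a single copy to outrun a potent, catalytically acting hairpin under the same driver. Partial rescue is possible, while full rescue is unlikely. Sharing Gal4 with a second UAS construct should weaken the knockdown only slightly.

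With little Drice translated, Diap2-dependent Imd signalling stays elevated and both peptide transcripts accumulate. Extraction, reverse transcription and normalisation to rp49 carry that increase into the final number.

The wild-type transgene group will therefore probably sit well above unmanipulated flies, near the tenfold knockdown-only value or somewhat below it. C211A will look similar, revealing nothing about catalysis. Both transgenes should be rebuilt with the coding sequence and a heterologous 3′ UTR, such as SV40, and Drice protein confirmed in the presence of the hairpin.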